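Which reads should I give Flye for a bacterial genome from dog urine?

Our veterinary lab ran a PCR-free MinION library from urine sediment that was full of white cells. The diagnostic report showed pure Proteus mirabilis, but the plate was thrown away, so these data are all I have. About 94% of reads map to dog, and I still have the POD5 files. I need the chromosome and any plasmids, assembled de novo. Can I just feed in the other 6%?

Filter them first. That 6% probably includes canine repeats and junk, which can snarl the graph and masquerade as plasmids. Proteus has Dam methylation and dogs lack it, so you can recognise its reads without a reference.

Rebasecall your POD5s with a 6mA model, retaining the MM/ML tags. At each unmapped read's Dam sites, treat probabilities over 0.8 as positive and under 0.2 as negative. Give Flye the reads having three or more such calls, at least half positive. Those numbers are only starting guesses, so confirm that dog reads almost never pass, and check the rejects for small plasmids.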